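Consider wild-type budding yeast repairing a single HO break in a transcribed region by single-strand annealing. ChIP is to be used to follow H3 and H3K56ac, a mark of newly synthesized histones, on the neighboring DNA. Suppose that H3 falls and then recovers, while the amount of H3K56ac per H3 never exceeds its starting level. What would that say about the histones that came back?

Begin with what each signal counts. H3 IP/input tracks histone occupancy, so its fall and recovery establish reassembly. H3K56ac IP/input tracks only histones still acetylated at fixation. Dividing gives

R = (H3K56ac IP/input)/(H3 IP/input).

Deposition of marked histones pushes R up, and removal of the mark pulls it down. A flat R therefore cannot show that none arrived. At this break, sirtuin deacetylation does keep the mark from accumulating.

To expose arrival, reduce removal: split the culture and add 25 mM nicotinamide to one half. Since R rises only transiently even then, sample closely from HO induction through repair. Since the drug could change the baseline, calculate R(t)/R(before cutting) within each culture. Since it acts throughout the nucleus, compare a site 0.6 kb from the break with an uncut locus such as SMC2. Since altered repair or occupancy could also move R, follow both in each culture.

If R rises only at the treated break, with similar repair and H3 recovery, read the original flat line as masking by deacetylation.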